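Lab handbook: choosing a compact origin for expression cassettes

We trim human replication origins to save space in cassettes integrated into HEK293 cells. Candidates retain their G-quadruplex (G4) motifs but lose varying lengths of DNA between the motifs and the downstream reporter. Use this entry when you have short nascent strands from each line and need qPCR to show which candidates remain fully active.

1. Record L, the distance from the last required G4's 3′ end to the reporter. Trimming brings a shared amplicon closer, and under 200 bp can change signal about twofold.
2. Choose one distance, D, such as 330 bp, and centre each amplicon D − L bp into the reporter, within about 20 bp. This stops proximity from passing for strength.
3. Calibrate each pair on that line's genomic DNA, because efficiencies differ.
4. Check several matched distances, because evidence for the effect's size is thin and peaks can shift.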